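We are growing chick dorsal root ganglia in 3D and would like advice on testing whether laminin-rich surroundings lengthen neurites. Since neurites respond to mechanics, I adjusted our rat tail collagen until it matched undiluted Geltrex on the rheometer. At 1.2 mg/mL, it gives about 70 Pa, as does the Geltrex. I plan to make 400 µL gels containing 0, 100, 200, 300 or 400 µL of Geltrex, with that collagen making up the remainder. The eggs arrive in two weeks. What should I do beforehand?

The telling detail is that collagen makes up the remainder, so every addition of Geltrex removes collagen from an already sparse network. The Geltrex is diluted too. Both lose stiffness disproportionately, with collagen becoming some four to eight times softer when halved, and Geltrex may hinder fibrils from joining. Your 100 µL blend may stay near 70 Pa, but expect the 200 and 300 µL blends to be softer than either ingredient.

That expectation has little direct evidence behind it and may shift with your materials, so use the two weeks to check.

1. Label the blends by final collagen content, which is 0.9, 0.6 and 0.3 mg/mL.

2. Measure a buffer dilution series of each ingredient and fit log G′ against log concentration. Call the collagen slope a and the Geltrex slope b. For a Geltrex fraction f, dilution alone predicts G′ = 70(1−f)^a + 70f^b Pa. Provisional slopes of two give 35 Pa for equal volumes, though this is only a rough guide.

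3. Above all, put the blends themselves on the rheometer. Run at least three of each from a single Geltrex lot, allowing 30 minutes at 37 °C before reading at 1 Hz and 1% strain. Exceeding the prediction suggests reinforcement, while falling short suggests interference. A blend can exceed it and still be well under 70 Pa.

4. Use confocal reflection to compare fibril length and branching in each blend with collagen brought to the same concentration in buffer. Geltrex alone will show no fibrils.

5. If the middle blends soften, obtain a stronger collagen stock and keep its final concentration constant as Geltrex varies. Repeat the rheometry, because these gels could be stiffer.

If you keep a softened blend, you cannot credit its neurite growth to laminin, since the neurons also meet less resistance and fewer connected fibrils.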